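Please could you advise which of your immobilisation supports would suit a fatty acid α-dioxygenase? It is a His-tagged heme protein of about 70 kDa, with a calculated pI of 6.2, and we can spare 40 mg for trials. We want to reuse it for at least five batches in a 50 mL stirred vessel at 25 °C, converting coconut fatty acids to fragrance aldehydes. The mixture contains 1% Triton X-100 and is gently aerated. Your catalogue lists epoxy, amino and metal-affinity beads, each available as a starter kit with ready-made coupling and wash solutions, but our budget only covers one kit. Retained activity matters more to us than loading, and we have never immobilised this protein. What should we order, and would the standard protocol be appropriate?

The metal-affinity kit is the best fit. Binding through the His tag is mild and usually preserves more activity than epoxy coupling or glutaraldehyde-activated amino beads, and it tolerates 1% Triton X-100.

A standard binding protocol should be suitable, but please check the ready-made solutions for azide, which can inhibit heme enzymes, and keep imidazole low. Phosphate, HEPES, MOPS and PIPES can inhibit some α-dioxygenases, so before using them, compare your free enzyme's activity against Tris at the same pH. If in doubt, substitute 50 mM Tris-HCl with 300 mM NaCl at pH 7.5. Desalt the protein into this, then try 2 mg portions at 5, 10 and 20 mg per gram of wet beads, mixing gently for an hour at 4 °C. Assay both beads and supernatant. Lower loadings often retain more activity because oxygen and substrate must diffuse into the pores.

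Run the batches in Tris near pH 7.5, checking after adding the fatty acids, since acidity weakens binding. Tris can react with aldehydes, so confirm recovery with a product standard. Use overhead stirring to avoid grinding the beads and headspace aeration to limit foam, and wash with buffer containing Triton between batches.

The main risk is that α-dioxygenases can inactivate during turnover, which immobilisation may not prevent. Before ordering, check whether the free enzyme converts repeated substrate additions. If the beads later lose activity and protein appears in the liquid, epoxy is the next support to try. If the protein stays bound but inactive, shorten the batches or strip and reload the beads.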